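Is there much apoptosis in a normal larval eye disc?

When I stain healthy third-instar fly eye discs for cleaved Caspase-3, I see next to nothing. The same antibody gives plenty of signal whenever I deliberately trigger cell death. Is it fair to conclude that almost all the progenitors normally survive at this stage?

Not yet. That antibody can detect triggered death while missing the everyday kind, so your control doesn't establish the sensitivity you need. Stain separate sibling discs for cleaved Dcp-1, starting at 1:200, and measure the fraction of the eye field anterior to the furrow that is labeled. You may uncover a band of dying cells right next to the furrow. The evidence is limited and labs get different answers, however, so test your own normal discs. If those are blank too, say that neither marker detected much, which falls short of proving that the cells survive.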